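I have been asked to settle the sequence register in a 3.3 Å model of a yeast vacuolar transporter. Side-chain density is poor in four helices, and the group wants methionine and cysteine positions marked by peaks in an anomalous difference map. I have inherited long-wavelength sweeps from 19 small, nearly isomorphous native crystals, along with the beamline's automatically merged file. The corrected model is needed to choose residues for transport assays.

I should remerge all the unmerged sweeps with phenix.scale_and_merge, Friedel mates separate, before calculating any map. My sulfur markers depend on differences near 1%, which leftover scaling errors in the automatic merge could drown. Local scaling with anomalous weighting may recover them, so missing peaks would not yet justify discarding crystals or measuring more. I want multiplicity in the hundreds and I/σ well past 100, as loose goals. The evidence comes from site finding in one protein, so I will compare both merges by peak heights at confidently built sulfurs.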